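A hasty reader takes a higher antibody-coating score for a gut bacterium to mean stronger immune targeting. But the score compares sequenced pools of coated and uncoated cells, and can shift when one pool is sequenced more deeply, possibly through the filtering of rare sequences. Any score with a second input can manufacture a difference.

**Exercise**

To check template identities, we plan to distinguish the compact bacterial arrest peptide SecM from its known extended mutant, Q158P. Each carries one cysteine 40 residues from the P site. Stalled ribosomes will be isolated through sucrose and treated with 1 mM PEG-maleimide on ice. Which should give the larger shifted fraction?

**Solution**

One uncorrected reading is being compared across different subjects, so anything else that raises it can decide the ranking. In place of sequencing depth, we have each chain's capacity for labelling when exposed. At position 40 both cysteines are outside the tunnel, leaving only that capacity to measure. Empirically, this wild type reaches 40–50% and extended variants about 25%, for uncertain reasons. Expect the compact chain to shift more. Calling the stronger shift "extended" would swap the templates.

Unlike sequencing depth, this input takes extra samples to measure. To identify a chain by compaction, scan positions 20 to 45 in steps of five and locate the fall to half its own plateau. Expect 31–35 protected residues if compact, and 21–25 if extended.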